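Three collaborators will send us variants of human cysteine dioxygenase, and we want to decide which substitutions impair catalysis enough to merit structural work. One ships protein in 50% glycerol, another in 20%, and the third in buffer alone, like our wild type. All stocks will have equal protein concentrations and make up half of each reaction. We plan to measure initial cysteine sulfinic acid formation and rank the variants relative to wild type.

A measured rate belongs to a protein and its solvent together. Write it as v = E × a × f(g), where E is enzyme concentration, a is activity without glycerol, and f(g) is that protein's response to the final glycerol percentage, with f(0) = 1.

Your reactions will contain 25%, 10% or 0% glycerol. Dividing by the wild-type rate therefore gives the desired activity ratio multiplied by f(g).

That factor cannot be assumed to equal one. For mouse cysteamine dioxygenase with dilute cysteamine, it is about two at 25% and seven at 55%, conceivably through more productive substrate binding at the iron. Your enzyme's factor has to be measured, since a doubling would conceal a variant with half the normal activity.

Exchange the proteins into one glycerol-free buffer. Measure initial product formation in triplicate at 0%, 25% and 55%, with enzyme-free blanks and standards of matching composition. Use glycerol to boost activity only if the gain exceeds the scatter. Choose variants for structural work from rates at one common, reported level, using 0% by default.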